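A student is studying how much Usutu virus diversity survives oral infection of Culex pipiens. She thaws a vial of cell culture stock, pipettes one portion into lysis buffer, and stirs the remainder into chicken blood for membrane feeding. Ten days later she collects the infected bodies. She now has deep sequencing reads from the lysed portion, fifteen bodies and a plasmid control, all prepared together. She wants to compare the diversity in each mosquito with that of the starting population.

**Question 1. Begin by tracing the history of the baseline RNA. Is it a suitable starting point?**

Yes, it is. A baseline becomes doubtful when its RNA is recovered from the bloodmeal itself. Blood may oxidize guanine, which then pairs with adenine during copying, so some batches of meal carry many rare, false G>U calls. That explanation is inferred from limited evidence, and one checks for the excess by comparing all twelve substitution types between meals and bodies. This student lysed her input portion before the rest of the stock met the blood. Her baseline is therefore blood-free stock, and it cannot have been damaged in the meal.

**Question 2. How should she carry out the comparison?**

She should follow the usual procedure. First, she trims and aligns all reads with the same settings and keeps the sites that are well covered in every sample. Second, she downsamples to a common depth, because deeper libraries reveal more rare variants. Third, she calls variants in each sample separately, keeping low-frequency calls and using the plasmid to estimate background error. Fourth, she calculates nucleotide diversity at each site as approximately 1 − Σp², where p is the frequency of each allele. Finally, she averages across all retained sites, including invariant ones, and compares each body with the stock, treating each mosquito as one replicate.

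**Question 3. If the bodies prove less diverse, must she remove G>U calls before believing it?**

No. That precaution is meant for a bloodmeal baseline with a demonstrated excess, and sequencing the stock is already a preferred way of avoiding the problem. Removing a whole substitution class without cause would discard real variants. She can report a decline that exceeds technical noise as a loss of diversity between the stock and the infected mosquitoes.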